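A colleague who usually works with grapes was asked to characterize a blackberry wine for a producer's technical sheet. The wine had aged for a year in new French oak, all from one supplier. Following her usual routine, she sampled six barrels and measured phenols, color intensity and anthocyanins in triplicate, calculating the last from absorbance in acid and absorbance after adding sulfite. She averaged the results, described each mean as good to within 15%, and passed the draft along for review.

Barrels that agree closely in color can disagree widely in anthocyanins calculated by subtraction. Once about half the pigment is polymerized, removing scaled sulfite-resistant color from total color leaves a small remainder that magnifies changes in either reading. In year-old red wine, its between-barrel coefficient of variation (CV) can be 30–50% within one cooperage, against about 3% for phenols and color intensity. At 37%, six barrels give a 95% interval of ±39%, so her claim needs checking. These figures rest on narrow evidence from grape wine, and blackberry wine needs its own estimates.

First, she should average the triplicates for each barrel. For each measure separately, the standard deviation of those six means, divided by their average and multiplied by 100, gives the observed CV.

Second, she should separate out assay noise using observed CV² = barrel CV² + assay CV²/3. With replicate noise of 16%, an observed 37% still leaves 36% between barrels, so further replicates would barely help.

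Third, she should size the sampling for the most variable essential measure. She solves n = (t × CV/15)², using the 95% t value with n − 1 degrees of freedom, and rounds up. A CV of 37% calls for about 26 barrels. Detecting a 15% departure from a fixed target, with 80% power at 5% significance, takes (2.8 × CV/15)², or about 48. Comparing two treatments takes double that in each.

Fourth, before opening more barrels or deleting anthocyanins from the sheet, she should run liquid chromatography or the pH-differential assay beside her usual assay on the same samples. These can give CVs of 3–10% in other wines, although support is limited and the cause unknown. At 10%, five barrels suffice. If the count stays unaffordable, she can accept a wider interval or feature color intensity or polymeric pigments, should those suit the producer.

Finally, she should recalculate each CV from the final barrel means and print the interval actually achieved.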